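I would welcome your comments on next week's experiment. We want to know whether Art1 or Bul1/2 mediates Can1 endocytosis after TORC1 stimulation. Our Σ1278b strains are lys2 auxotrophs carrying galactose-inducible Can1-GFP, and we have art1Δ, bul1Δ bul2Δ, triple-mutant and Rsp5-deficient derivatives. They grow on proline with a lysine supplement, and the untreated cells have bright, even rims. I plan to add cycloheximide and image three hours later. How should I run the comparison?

The proline is what catches my eye. Cells grown on it can internalise Can1 after cycloheximide without any of your three candidates, so you might wrongly dismiss them all. Support for this is limited and the mechanism is unknown, but a parallel proline culture of the triple mutant would test it.

Move the main experiment to minimal medium at pH 6.1 with only 10 mM ammonium sulfate for nitrogen. TORC1 can still be stimulated from that level. Restore LYS2 so that you can drop the lysine, and add no arginine or histidine, since Can1 substrates may make the response look Art1-dependent.

After galactose induction, allow an hour in 3% glucose, then treat with 50 µg/mL cycloheximide for your three hours. Fit one ellipse just outside each cell's membrane and another just inside. Divide the ring's mean intensity by that of the interior, and compare with untreated cells. The ratio should fall in wild type and art1Δ, but barely move without Bul1/2 or Rsp5.

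If proline is essential, replace the drug with ammonium and work in ypt6Δ strains, because Can1 otherwise mostly recycles.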